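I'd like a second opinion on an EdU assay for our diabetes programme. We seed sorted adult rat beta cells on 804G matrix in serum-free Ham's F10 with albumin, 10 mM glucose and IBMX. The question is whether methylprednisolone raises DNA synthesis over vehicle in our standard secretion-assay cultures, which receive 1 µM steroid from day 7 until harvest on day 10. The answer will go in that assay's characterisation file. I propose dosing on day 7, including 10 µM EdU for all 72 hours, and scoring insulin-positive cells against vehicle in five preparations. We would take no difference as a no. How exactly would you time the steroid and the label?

My first thought is that the steroid could act slowly. Adult beta cells take a long time to leave quiescence, so a response might only be gathering pace by day 10. That would matter if you were asking whether methylprednisolone can ever drive replication, but you are characterising cultures that are harvested on day 10. Anything later falls outside your question, and continuous labelling will catch both early and late entrants within it.

Next I wonder what the cells do with the label over three days. So few adult beta cells cycle that they are unlikely to exhaust 10 µM EdU. Once incorporated, it can trigger a damage response and hinder subsequent division, but a cell has already become positive by then. That would compromise an estimate of population growth much more than a count of cells entering S phase. It would take substantial selective loss of labelled cells to hide an increase, and I see no particular reason to expect that.

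Then there is what the cultures have become after a week. Secreted insulin, IBMX and matrix may all shape the baseline, but they belong to the assay you want to describe and are present in both arms. Fibroblast overgrowth is limited by sorting and serum-free medium, and insulin staining keeps stray cells out of the score. Glucocorticoid may reduce insulin expression, though probably not enough to make these heavily granulated cells unrecognisable.

I'm fairly confident your timing is right. Add 1 µM steroid or matched vehicle together with 10 µM EdU on day 7, replace both at any routine medium change, and fix at 72 hours without a chase. Compare the five preparations as pairs, counting several thousand cells per arm because positives may be scarce. If there is no difference, record no detectable increase during days 7 to 10 under these conditions, with the confidence interval.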